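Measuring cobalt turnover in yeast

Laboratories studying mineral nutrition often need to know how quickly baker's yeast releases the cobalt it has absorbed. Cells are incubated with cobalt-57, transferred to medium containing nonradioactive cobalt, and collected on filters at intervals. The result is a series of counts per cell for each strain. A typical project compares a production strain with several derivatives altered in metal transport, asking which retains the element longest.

The customary approach is to give every strain the largest convenient excess of unlabeled metal. Its flaw is that this chase enters the cells. When influx outruns export, the surplus can inhibit them and dilute the tracer awaiting export, so a stronger chase may release label more slowly. This behavior is supported by limited work on bacterial zinc, and it must be checked for yeast and cobalt by the following procedure.

1. Establish tolerance. Determine the cobalt concentration that halves growth (IC50) for each strain in the assay medium, since transport mutants can differ enormously from their parent.

2. Choose a range. Take roughly one tenth of the IC50 as a provisional dose, maintaining a large excess over tracer. Test concentrations above and below it, together with unchased cells.

3. Measure the metal burden. Analyze washed parallel samples by ICP-MS before and after every chase. Counts alone cannot distinguish a cell with normal cobalt content from one carrying many times as much.

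4. Allow for reuptake. With uptake constant Km, tracer concentration L and chase concentration U, the fraction of tracer uptake that persists is (Km + L)/(Km + L + U). A chase near Km leaves about half when L is small, making the observed efflux a net rate. A parallel chelator chase, starting with 100 µM EDTA, limits uptake without adding cobalt.

5. Fit the decline. Use C(t) = C0 × exp(−kt), for which the initial rate is k × C0. Examine k and the retained fraction as well, because a fitted C0 greater than the measured load overstates the rate.

6. Read rate and burden together. Slower label loss with sharply increased total cobalt indicates overload and calls for a lower dose. It does not establish reduced total export, because tracer flux is total flux times the labeled fraction of the exportable pool.

Strains with ample export capacity may show no slowdown. Where one appears, this procedure does not separate inhibition from internal dilution or surface binding.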